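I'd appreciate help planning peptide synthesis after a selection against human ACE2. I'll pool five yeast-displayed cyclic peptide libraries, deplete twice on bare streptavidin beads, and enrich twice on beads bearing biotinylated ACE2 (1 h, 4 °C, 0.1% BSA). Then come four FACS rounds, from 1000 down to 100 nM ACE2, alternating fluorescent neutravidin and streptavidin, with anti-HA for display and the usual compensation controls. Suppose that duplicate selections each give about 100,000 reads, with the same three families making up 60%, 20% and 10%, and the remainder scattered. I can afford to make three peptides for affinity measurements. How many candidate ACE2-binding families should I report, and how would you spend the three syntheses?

The main alternative to ACE2 recognition is binding to the capture or detection reagents, since cyclic peptide libraries readily yield streptavidin binders. To dominate here, however, such clones would have to survive two bead depletions and then sorts using neutravidin, which generally does not share streptavidin's peptide ligands. Generally sticky clones are also disadvantaged by depletion, BSA competition and falling target concentration. A few may persist in the scattered remainder, but they are unlikely to explain the leading families.

Read share could also mislead if treated as affinity, because growth, display and starting abundance all contribute. Anti-HA gating limits display bias, and agreement between duplicates argues against chance takeover, but sorting at 100 nM may barely distinguish tighter binders. The 10% family could therefore bind best, and with roughly 10,000 reads it is far above sampling noise.

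Three candidate ACE2-binding families should be reported, together accounting for 90% of reads. The syntheses are best spent on one peptide per family, choosing the most abundant actual sequence shared by both selections and preserving its displayed cyclization. Affinity measurements against ACE2, with a streptavidin-only reference if that is the capture surface, will then confirm and rank them.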